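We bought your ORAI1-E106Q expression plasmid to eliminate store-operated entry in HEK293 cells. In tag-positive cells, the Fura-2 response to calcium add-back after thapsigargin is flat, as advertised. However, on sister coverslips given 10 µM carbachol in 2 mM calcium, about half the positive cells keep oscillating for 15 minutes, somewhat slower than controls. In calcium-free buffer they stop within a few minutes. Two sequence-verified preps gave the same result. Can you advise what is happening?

The likeliest explanation is a little residual store-operated entry, which a flat add-back does not rule out. E106Q suppresses native channels by assembling with their subunits, but the mixed channels may still conduct. In HEK293 cells, influx too small to register with Fura-2 can apparently refill the stores between spikes. Slower spiking that stops without external calcium fits this, and two verified preps make a faulty plasmid unlikely.

The main alternative is a receptor-activated route, such as TRPC channels, which thapsigargin would not necessarily open. Calcium-free buffer cannot separate these, because it removes all influx and hastens calcium loss. We suggest these checks, in order:

1. Add 5 µM gadolinium to oscillating positive cells in HEPES saline without phosphate or bicarbonate, with gadolinium-treated control cells as your zero-entry reference. Separately, try 10 µM GSK-7975A with a 20-minute preincubation. If both prevent sustained spiking while vehicle does not, residual ORAI activity is the likely cause.

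2. Plot spike frequency against tag intensity. Persistence mainly in dim cells points to insufficient expression. Also run thapsigargin and add-back after carbachol in the same field, so that you test the cells that actually oscillated.

3. Look for small residual entry with a 10 mM calcium add-back or manganese quench at 360 nm, with and without blocker. Both can reveal entry that a standard add-back misses.

If the block is incomplete, add the inhibitor. Imaging at about 48 hours and analysing bright cells using a preset threshold may help, as may switching to ORAI1-E106A, ORAI2-E80Q or ORAI3-E81Q, but some spiking may persist either way. For the most complete removal, use ORAI1/2/3 triple knockout cells. Whether ORAI1 knockout alone stops oscillations is disputed, since ORAI2 and ORAI3 may sustain them, so it would need the same gadolinium check.

If bright cells keep spiking through both blockers, pursue the alternative route, starting with TRPC knockdown. Keep gadolinium in the low micromolar range throughout, because millimolar concentrations also block calcium extrusion and can sustain oscillations without any entry.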